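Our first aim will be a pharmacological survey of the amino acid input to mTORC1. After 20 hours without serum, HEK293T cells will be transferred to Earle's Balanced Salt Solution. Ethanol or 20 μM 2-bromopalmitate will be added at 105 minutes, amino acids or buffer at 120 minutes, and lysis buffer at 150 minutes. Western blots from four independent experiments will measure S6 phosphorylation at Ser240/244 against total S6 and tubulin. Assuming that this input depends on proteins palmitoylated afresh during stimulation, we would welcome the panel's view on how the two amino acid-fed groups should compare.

I start with what separates the two fed groups. Both have had the same serum withdrawal, two hours without amino acids and 30 minutes of refeeding, and ethanol controls for the solvent. Only the 45 minutes of 2-bromopalmitate differ.

Could shared starvation flatten both signals and hide a difference? Serum withdrawal reduces the growth factor input, but HEK293T cells generally retain enough Rheb activity to respond to amino acids. Two hours should also let S6 phosphorylation decay substantially, and the buffer groups will show the available range.

I also wonder whether 15 minutes of pretreatment is enough. It would be short for stripping existing palmitate from proteins, but the premise requires only that new additions be blocked. With no albumin in the salt solution to sequester it, 20 μM inhibitor should enter and act quickly.

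One thing ethanol does not cancel is the compound's interference with lipid metabolism, which could lower mTORC1 activity through energy stress. To mimic the result, that stress would have to become substantial within 45 minutes in glucose-containing buffer. I think it is a secondary contribution here, and it would act in the predicted direction, although it limits how specifically the result can be attributed. Total S6 should barely change in that time.

I therefore expect clearly lower Ser240/244 phosphorylation relative to total S6 with amino acids plus 2-bromopalmitate than with amino acids plus ethanol. It should fall towards the starved baseline, probably with some residual response, while total S6 and tubulin remain similar.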